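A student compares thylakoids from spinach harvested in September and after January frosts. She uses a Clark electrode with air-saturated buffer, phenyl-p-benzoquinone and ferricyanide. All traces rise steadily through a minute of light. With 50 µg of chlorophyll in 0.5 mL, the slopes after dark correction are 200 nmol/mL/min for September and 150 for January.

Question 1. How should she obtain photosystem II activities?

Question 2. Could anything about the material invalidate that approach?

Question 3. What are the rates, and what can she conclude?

**Answer 1.** She should use the corrected slopes she already has and normalise them to chlorophyll. The ordinary assay in air-saturated buffer suits these samples.

**Answer 2.** Nothing here suggests so. Trouble arises with conifer thylakoids such as pine, which consume oxygen in the light despite artificial acceptors, especially after cold acclimation. Their traces can bend over or reverse, so the chamber must be purged to zero with nitrogen before and just after sample addition. Her material, however, is spinach, for which purging makes little difference. Flowering plants also lack the flavodiiron proteins suspected of causing the conifer uptake. Her steadily rising traces fit this picture, and a winter harvest alone is no reason to change the procedure.

**Answer 3.** The rate equals slope × volume × 60 ÷ chlorophyll. September gives 200 × 0.5 × 60 ÷ 50, or 120 µmol O₂ per mg chlorophyll per hour, and January gives 90. She can report 25% lower PSII activity in January, with uncertainty estimated from independent preparations.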